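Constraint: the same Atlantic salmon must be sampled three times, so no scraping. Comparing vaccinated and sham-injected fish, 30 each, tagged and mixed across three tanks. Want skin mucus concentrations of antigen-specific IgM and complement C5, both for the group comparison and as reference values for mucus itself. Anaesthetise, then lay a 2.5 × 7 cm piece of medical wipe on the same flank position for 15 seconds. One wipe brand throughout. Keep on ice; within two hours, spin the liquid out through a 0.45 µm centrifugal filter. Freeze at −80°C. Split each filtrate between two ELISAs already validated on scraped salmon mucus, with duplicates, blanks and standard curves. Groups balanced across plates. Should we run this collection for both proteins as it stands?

The group comparison is well arranged. Mixing tagged fish across tanks and balancing plates deals with tank and assay effects, while anaesthesia and repeated handling apply equally to both groups. Brief blotting should cause little bleeding, which limits contamination by plasma IgM and C5. Ice, prompt processing and freezing should restrain proteolysis.

The less certain step lies between the skin and the tube. A wipe collects liquid, but it is also a large fibrous surface that can bind protein, retain mucus gel and release wetting agents or binders. The filter adds another binding surface. Its 0.45 µm pores are far larger than either free protein, but will hold back mucin aggregates and anything attached to them. With a small volume of dilute sample on 17.5 cm² of wipe, these losses could be substantial.

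Nor need they be equal for the two proteins. IgM and C5 differ in size, charge and association with mucus, and complement can be adsorbed or activated on foreign surfaces. Good recovery of IgM would therefore say little about C5.

The existing controls do not settle this. The ELISAs were validated on scraped mucus that had not passed through these materials, and duplicates, blanks and standard curves cannot reveal protein left in the wipe. Using one brand may preserve a group difference if a constant fraction is lost, but saturable binding would disproportionately deplete low samples. Even a constant loss would make the reference values describe wipe filtrate rather than mucus. The size of any loss is unknown, but it bears directly on a stated aim.

I would not run the collection as it stands. First, pool scraped mucus from a few spare fish, including vaccinated ones, and compare directly assayed aliquots with aliquots passed through the wipe and filter, using realistic volumes, the planned holding time, and both low and high concentrations. Then use this collection only for whichever proteins show high, consistent recovery.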